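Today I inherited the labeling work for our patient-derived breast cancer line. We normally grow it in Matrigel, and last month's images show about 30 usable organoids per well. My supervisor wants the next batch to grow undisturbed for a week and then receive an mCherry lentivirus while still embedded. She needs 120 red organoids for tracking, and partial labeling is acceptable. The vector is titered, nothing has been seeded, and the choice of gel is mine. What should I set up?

Most people would seed the usual domes and pipette vector on top. That would give me almost nothing, because set Matrigel keeps the vector from the cells. The decision that matters is to mix the Matrigel with dilute alginate microgels, which should let most organoids take up the label. It sounds unlikely, with Matrigel still filling the gaps and alginate known for its tight mesh, but neither fact predicts how this composite behaves.

1. I will prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm.
2. I will blend for one minute, strain through 100 µm, and pellet at 20,000g for 20 minutes. Two overnight medium exchanges will neutralize and equilibrate the particles before I pellet them again.
3. I will mix the packed slurry 1:1 with Matrigel at 4 °C and seed at a consistent, shallow depth, since deep organoids grow poorly. The gel sets in 5–10 minutes at 37 °C.
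4. After the week of growth, I will add vector to the medium in a few pilot wells, varying dose and exposure. My controls will be pure Matrigel, suspension-transduced organoids and wells without vector.
5. A few days later, I will score the share of red organoids and the share of red cells in each, across depths. If only the suspension control works, I will check dose, depth and my microgels.
6. I will divide the target by organoids per well times positive fraction. Assuming 0.8–0.9, 120 organoids at 30 per well requires five wells. My pilot value will replace that assumption, which rests on just one organoid type and reporter.

I should resist adding extra alginate. Using 1 wt% particles stiffens the gel, using a 2:1 mixture slows its stress relaxation, and either can change organoid shape.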